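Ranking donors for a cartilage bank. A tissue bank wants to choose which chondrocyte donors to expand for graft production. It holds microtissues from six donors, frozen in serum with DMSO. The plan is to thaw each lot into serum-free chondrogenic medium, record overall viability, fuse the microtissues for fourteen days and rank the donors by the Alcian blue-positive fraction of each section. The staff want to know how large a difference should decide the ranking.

No threshold is useful until the staining reflects the donor rather than the thaw. Abrupt transfer to serum-free medium can kill a microtissue's surface cells while sparing the interior. Viability remains respectable, but fusion buries the dead layer as lasting, glycosaminoglycan-poor seams. A good donor could therefore rank badly.

Give every lot the same protective treatment:

1. Thaw at 37 °C and keep all solutions warm.
2. Clear the DMSO by washing each 1 mL vial in 10 mL of DMSO-free medium containing 90% serum.
3. Lower the protein through 50% and then 10% serum, allowing five minutes each.
4. Wash and resuspend in serum-free chondrogenic medium.

Use microtissues of equal age, preferably about five days, and fuse at 2% oxygen. Then judge donor differences against variation between replicate vials.

Oncotic shock from sudden protein withdrawal is only the presumed mechanism, and support is limited. Before ranking, run one donor's microtissues washed stepwise, diluted directly and never frozen. Look for dead rims by confocal live/dead imaging and pale interfaces after fusion.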